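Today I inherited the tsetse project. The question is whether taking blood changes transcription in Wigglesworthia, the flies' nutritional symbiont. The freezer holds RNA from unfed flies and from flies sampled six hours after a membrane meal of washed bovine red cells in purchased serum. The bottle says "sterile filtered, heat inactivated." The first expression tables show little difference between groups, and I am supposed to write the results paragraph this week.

Blood proteins can keep working inside an insect's gut for hours, and heating serum disables some of them, including complement. These tables therefore describe a processed meal. If the symbiont responds to something heat destroys, I would see the same flat result.

I need serum that was never heated. I will split each donor's portion, heat half at 56°C for 30 minutes, and mix both halves 1:1 with the same washed cells. A hemolysis assay will tell me whether the untouched half is active. Then I will run unfed, heated and unheated groups together, with at least four independent pools each, sampling at six hours and later.

After ribosomal RNA depletion, I will calculate symbiont reads per million host-mapped reads and estimate all three contrasts with confidence intervals. Unheated versus unfed addresses our question, and unheated versus heated measures the heating effect.

The reason for concern comes from mosquitoes, so tsetse may differ. This week's paragraph can say only that we detected little change after a meal containing heat-inactivated serum.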